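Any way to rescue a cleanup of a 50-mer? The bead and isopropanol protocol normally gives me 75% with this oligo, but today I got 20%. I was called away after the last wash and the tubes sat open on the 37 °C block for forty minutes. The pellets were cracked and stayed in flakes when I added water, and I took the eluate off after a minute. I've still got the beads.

Yes, there's a good chance of getting much of it back. The missing oligo is most likely still on the beads, because overdried pellets rehydrate slowly and one minute as flakes would release very little. Forty minutes at 37 °C won't have harmed the DNA.

- Add 20 to 30 µL of 10 mM Tris, pH 8 to 8.5, or enough to cover the flakes. Include 0.05% Tween 20 if your next step tolerates it, since it helps them disperse. Water also works if you need to avoid buffer.
- Let them soak for five minutes, then pipette or vortex until the suspension is as evenly brown as you can get it. Watch for flakes sticking inside the tip.
- Incubate with the caps closed at 50 to 55 °C for 15 minutes, shaking or flicking every few minutes.
- Spin briefly, clear on the magnet, and transfer the liquid to a fresh tube.

Measure this eluate separately from the first, so you can see what you've gained before diluting anything. If the two together approach your usual 75%, pool them and carry on. Bead fines can inflate an A260 reading, so put any tinted eluate back on the magnet first.

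If the flakes persist or the yield is still low, leave the beads in fresh buffer overnight at 4 °C and repeat the warm elution. If they disperse fully and still release almost nothing, the oligo may never have bound. In that case, check the isopropanol volume you used and rebind the original supernatant with fresh beads, if you kept it. Otherwise you'll need to repeat the prep, unless the 20% covers your next step. A rescued sample that's too dilute can be concentrated in a SpeedVac or ethanol precipitated with glycogen.

Next time, dry at room temperature for two to five minutes, just until the shine goes. If you're called away, add the elution buffer and cap the tubes first, since a long elution does no harm.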